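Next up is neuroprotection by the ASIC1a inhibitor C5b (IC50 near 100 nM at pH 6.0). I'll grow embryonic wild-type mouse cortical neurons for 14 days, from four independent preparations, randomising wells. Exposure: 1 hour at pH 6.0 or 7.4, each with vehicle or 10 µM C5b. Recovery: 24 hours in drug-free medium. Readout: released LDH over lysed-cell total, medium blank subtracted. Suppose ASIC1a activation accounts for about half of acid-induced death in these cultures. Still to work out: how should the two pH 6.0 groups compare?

Your neurons will open their ASIC1a channels almost as soon as the acid arrives, so C5b should be there from the start, ideally after a short preincubation. At 100 times an IC50 measured at the same pH, simple binding predicts about 99% inhibition. Even a tenfold loss of free drug would leave about 90%. During washout the pH returns to normal and removes the stimulus, so drug-free recovery shouldn't undo the protection.

At 10 µM, the neurons could also experience off-target effects. To change your result appreciably, though, C5b would have to block a substantial part of the ASIC1a-independent death or be toxic itself. Nothing given suggests either, and your pH 7.4 pair will reveal baseline toxicity. Knockout neurons would strengthen a claim about mechanism, but this possibility doesn't alter the prediction.

Cells that rupture during the acid hour will lose LDH into the discarded solution. Most injured neurons should lyse over the following hours, however, releasing it into neutral medium where it is reasonably stable, so this loss should be small.

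Expect the C5b group at pH 6.0 to release clearly less LDH than vehicle, with about half of the acid-induced increase removed. For illustration, if both pH 7.4 groups release 10% and acid with vehicle releases 50%, acid with C5b should give about 30%. Calculate protection after subtracting the matching pH 7.4 baseline within each preparation. The remaining excess is the expected ASIC1a-independent injury.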